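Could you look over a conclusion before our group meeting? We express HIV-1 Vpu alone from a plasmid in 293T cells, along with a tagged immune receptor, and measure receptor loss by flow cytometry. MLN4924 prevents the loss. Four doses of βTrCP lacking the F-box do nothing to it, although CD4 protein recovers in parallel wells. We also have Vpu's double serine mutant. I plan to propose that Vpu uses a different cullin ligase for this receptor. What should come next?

Make a βTrCP1/βTrCP2 double knockout before proposing another ligase. The truncated protein can leave a dependent target unrescued at all doses, and your control validates it only for CD4 protein. Such misses are documented too sparsely to say how common they are.

1. Sequence every allele, allowing for three or more copies in 293T, and confirm that CD4 degradation stops.
2. Stably return each paralog on its own. Give βTrCP2 priority, because Vpu mainly uses it to degrade CD4 and tetherin.
3. For every line, calculate surface receptor without Vpu divided by surface receptor with Vpu. A fall toward one that reverses on add-back establishes a requirement.
4. Run the serine mutant alongside. Its disadvantage should disappear in the knockout and reappear with add-back. However, it can also lose AP-1/AP-2 binding, so if a gap remains, test whether direct clathrin linkage closes it.

Turn to other ligases if your receptor still goes down in verified knockout cells where CD4 is rescued.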